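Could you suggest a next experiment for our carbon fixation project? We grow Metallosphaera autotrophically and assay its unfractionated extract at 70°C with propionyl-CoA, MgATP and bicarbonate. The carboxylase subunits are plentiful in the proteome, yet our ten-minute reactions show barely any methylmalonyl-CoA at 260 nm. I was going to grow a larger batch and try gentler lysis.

Test your present extract for free [¹³C]methylmalonate made from NaH¹³CO₃. At 70°C, the thioester may hydrolyze too quickly to build up, leaving an acid that your detector cannot see.

Use 40 mM labeled bicarbonate and sample over ten minutes, including reactions lacking ATP or propionyl-CoA. Avoid hot acid, which decarboxylates malonates. Dry under nitrogen, derivatize with MTBSTFA, and run GC-MS alongside methylmalonate and succinate standards, since their masses match. Look for methylmalonate's 290/289 ion ratio climbing above the unlabeled standard's only in complete reactions. That establishes activity, although a rate requires calibrated recovery and accounting for other products.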